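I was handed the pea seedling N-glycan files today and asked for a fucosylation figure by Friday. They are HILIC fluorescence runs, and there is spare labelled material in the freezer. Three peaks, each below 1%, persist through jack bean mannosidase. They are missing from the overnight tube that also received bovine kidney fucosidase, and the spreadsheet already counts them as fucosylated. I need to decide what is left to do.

I should run a glucosaminidase-only digest and get masses before counting these three. The kidney enzyme can carry up to about 0.2% β-N-acetylglucosaminidase, probably enough overnight to strip a protective GlcNAc and let mannosidase consume a fucose-free glycan. I don't know that our lot does this, although a matched digest of a fucose-free, GlcNAc-capped standard would tell me. If glucosaminidase moves the peaks, they have terminal GlcNAc. They go back into my total only if their compositions also require fucose (146.06 Da), which is easily distinguished from another GlcNAc (203.08 Da).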